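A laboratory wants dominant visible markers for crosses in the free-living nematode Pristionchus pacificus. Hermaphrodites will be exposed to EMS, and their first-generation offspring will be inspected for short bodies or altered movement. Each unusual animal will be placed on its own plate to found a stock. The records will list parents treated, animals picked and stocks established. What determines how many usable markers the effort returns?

Treat the parents as young larvae, at about the equivalent of the C. elegans L2. This follows from how a visible mutant arises.

Suppose, as a simplified model, that a persistent ethylated guanine mispairs with probability p at each replication. Its chance of not yet having mispaired after n replications is (1 − p)^n.

Late treatment leaves n near zero at fertilization. Mutations then arise largely within the embryo and occupy only some lineages. Picking by appearance selects mutant body tissue, which does not guarantee mutant germ cells.

Early treatment increases n. More mutations are fixed before gametes form, so they enter every F1 cell and are inherited.

The delay also limits jackpots. Two diploid germ cells hold four copies of a locus, so immediate fixation would affect a quarter of the brood. Each further division before fixation roughly halves that share.

Mosaicism is an inference from limited C. elegans evidence, so check the prediction here. Time the stages locally, divide candidates with mutant progeny by fertile candidates, and treat earlier if that fraction is low.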